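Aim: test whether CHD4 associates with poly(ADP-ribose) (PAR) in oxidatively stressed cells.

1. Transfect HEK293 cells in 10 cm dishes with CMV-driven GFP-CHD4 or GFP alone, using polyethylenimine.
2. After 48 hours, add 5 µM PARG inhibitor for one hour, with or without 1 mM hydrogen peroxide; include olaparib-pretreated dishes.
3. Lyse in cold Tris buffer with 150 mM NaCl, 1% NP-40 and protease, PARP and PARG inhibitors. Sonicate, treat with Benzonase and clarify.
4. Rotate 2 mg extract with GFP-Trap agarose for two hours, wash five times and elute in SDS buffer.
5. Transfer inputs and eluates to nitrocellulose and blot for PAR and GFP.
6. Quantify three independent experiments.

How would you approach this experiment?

PAR can be made or destroyed after cells are broken, so the extract needs to preserve what was present at harvest. Sonication produces DNA ends that activate PARP1, while PARG rapidly removes polymer. Having both inhibitors in the cold lysis buffer addresses these risks. The peroxide response would normally be fading by one hour, but PARG inhibition should retain the polymer, and the input blots will show whether it did.

CHD4 and PARylated proteins could also be recovered together merely because they share a piece of chromatin. Sonication and Benzonase reduce that bridging, and Benzonase is commonly compatible with recovering PAR. Digestion may be slower without added magnesium, but there is no EDTA listed and the chromatin is already sheared. Sticking to the beads or tag is covered by GFP alone, while olaparib tests whether the signal depends on PARP activity. The GFP blot will reveal unequal recovery or poor transfer of the large fusion.

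What these controls cannot establish is the nature of the association. PAR in the eluate could be attached covalently to CHD4, bound noncovalently, or carried by a partner such as PARP1. Some binding could also form in the extract, as in any native pulldown, particularly with abundant bait and stabilized polymer. These possibilities would undermine a claim of direct binding, covalent modification or endogenous occupancy. The stated aim is broader, however, and stress-dependent recovery of cellular PAR with CHD4 is a reasonable test of it. Denaturing washes would discard some of the very associations being sought.

I would go ahead as planned. I am fairly confident that a peroxide-enhanced, olaparib-sensitive signal above GFP alone would support association of GFP-CHD4 with PAR from stressed cells. The main remaining risk lies in reading that result as proof of a particular binding mechanism.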